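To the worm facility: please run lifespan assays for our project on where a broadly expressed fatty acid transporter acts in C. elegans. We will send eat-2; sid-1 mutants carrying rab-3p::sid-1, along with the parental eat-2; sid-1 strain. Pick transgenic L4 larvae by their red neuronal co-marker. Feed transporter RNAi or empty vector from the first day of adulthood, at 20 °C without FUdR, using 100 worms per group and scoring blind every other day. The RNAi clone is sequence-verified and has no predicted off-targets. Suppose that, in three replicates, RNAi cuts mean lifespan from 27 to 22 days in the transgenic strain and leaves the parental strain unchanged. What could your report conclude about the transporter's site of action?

The double-stranded RNA starts in the bacteria and is swallowed by worms that pump slowly. That could weaken the dose, but both strains carry eat-2, and the transgenic animals respond. Off-target silencing seems unlikely with this clone, and starting in adulthood largely removes developmental effects.

From the gut lumen, the RNA is taken up by intestinal cells and can pass into the body cavity without SID-1. Efficient entry into a cell's cytoplasm does require SID-1, so the unchanged parental lifespan argues against bacterial toxicity or enough background silencing to explain the result. Harm from the transgene alone is also a poor explanation, since the same strain lives 27 days on empty vector.

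The RNA can then act in any cell that makes SID-1. Neurons should, and any silencing signal they export should have little effect on neighbours lacking the channel. However, a neuronal promoter on a multicopy transgene can be weakly active elsewhere. The intestine concerns me most, because it meets the RNA first, amplification could turn modest import into strong silencing, and a fatty acid transporter could plausibly affect lifespan there.

Neither control addresses that possibility. The parental strain lacks the transgene, so it loses any intestinal expression along with the neuronal expression. The red marker shows that the worm inherited the transgene, but does not reveal where SID-1 is made. Three blind replicates would faithfully repeat the same leak.

Without FUdR, progeny and internal hatching could distort the counts, but routine transfers and censoring should handle both, so I would not blame them for a reproducible five-day loss.

I would report that adult knockdown shortens eat-2 lifespan through cells sensitized by this transgene, with neurons a plausible but unproven site. Before naming neurons, I would make one check, crossing a broadly expressed GFP reporter into both strains and feeding GFP RNAi on the same schedule to look for silencing outside the nervous system, especially in the intestine. I am confident in the lifespan effect, but not yet in its location.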